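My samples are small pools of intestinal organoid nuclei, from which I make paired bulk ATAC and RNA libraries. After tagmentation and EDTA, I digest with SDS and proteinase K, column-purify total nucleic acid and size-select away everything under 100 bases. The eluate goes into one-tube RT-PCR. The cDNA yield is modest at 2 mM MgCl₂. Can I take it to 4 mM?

Most people would simply titrate the magnesium, and here that is correct. Raising it erodes ATAC peak enrichment when merely washed nuclei bring Tn5 and free adapters into RT-PCR, which is when decoy DNA and an adapter blocker help. Your digestion destroys the enzyme, and your size selection removes the adapters, so those additives have no job to do. Run one eluate at 2, 3 and 4 mM with nucleotides held constant, apply your normal quality checks to both libraries, and keep the concentration that recovers RNA best.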